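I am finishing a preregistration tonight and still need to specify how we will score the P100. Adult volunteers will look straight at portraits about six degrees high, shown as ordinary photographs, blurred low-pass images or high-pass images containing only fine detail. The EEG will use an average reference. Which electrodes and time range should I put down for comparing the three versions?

Specify PO7 and PO8 for every version. At the customary O1, Oz and O2, small high-pass portraits at fixation can evoke a negative deflection, leaving no P100 to score. Reports vary, so commit to plotting each version separately at all five sites and keeping only sites that peak positively in each. An overall average can mask the reversal.

Register one window, 60 to 140 ms, extended for all versions if any peak approaches its end. Labs disagree on whether the high-pass peak is earlier or later, and smaller or larger, so accept any clear positive peak preceding the N170.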